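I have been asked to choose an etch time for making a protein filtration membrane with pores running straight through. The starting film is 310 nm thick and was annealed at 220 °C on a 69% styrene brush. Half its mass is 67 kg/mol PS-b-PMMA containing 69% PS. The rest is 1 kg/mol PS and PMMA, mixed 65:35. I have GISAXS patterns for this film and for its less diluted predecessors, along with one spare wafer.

An etch time only makes sense if the PMMA connects the two faces. My total PS fraction is 0.5 × 0.69 + 0.5 × 0.65 = 0.67, which suggests cylinders. I would trust this brush to stand them up in neat copolymer, but with so much short homopolymer I expect them to run sideways. The small chains probably seek the substrate, where lying cylinders allow PS and its homopolymer to coat the styrene-rich brush. Removing PMMA would then give no straight pores through the membrane, however long I etched.

I will therefore track the primary peak q* from the lowest loading and look for a dominant in-plane reflection near (√3/2)q*, the signature of horizontal cylinders. Then I will cleave the spare wafer and inspect the full depth, because this expectation rests on a narrow range of conditions.

If the cylinders lie flat, I will recommend reformulating before any etch development. Simply cutting the homopolymer below about 20% is likely to leave poor, random order, and any replacement brush must be tested with the actual blend.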